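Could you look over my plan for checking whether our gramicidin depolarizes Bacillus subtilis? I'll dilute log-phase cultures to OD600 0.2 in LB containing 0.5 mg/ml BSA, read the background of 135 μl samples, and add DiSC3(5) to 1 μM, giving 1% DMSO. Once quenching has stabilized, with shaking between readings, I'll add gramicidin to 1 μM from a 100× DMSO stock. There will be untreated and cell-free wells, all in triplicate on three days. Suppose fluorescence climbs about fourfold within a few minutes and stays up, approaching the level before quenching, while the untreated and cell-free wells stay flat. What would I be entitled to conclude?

Let's follow a Bacillus cell into the well. It leaves log-phase growth for fresh LB, so it still has fuel and maintains a negative interior. Cationic DiSC3(5) accumulates in it and self-quenches, while BSA limits dye loss to the plastic. Then the cell waits for the signal to settle.

Could it lose its potential during that wait? Bacillus is sensitive to oxygen shortage, and the dye can itself be harmful. But we have a shallow 135 μl sample at OD600 0.2, with shaking and only 1 μM dye. To explain the result, deterioration would have to release most of the dye just as we add gramicidin. Stable quenching and flat untreated wells argue strongly against that, so our cell is still polarized when treated.

Next it experiences DMSO rising from 1% to about 2%, along with the peptide. That solvent step is very unlikely to cause a sustained, nearly complete dye release, although giving the untreated wells the same DMSO is an easy match. Could the peptide instead brighten the dye directly? It would need to produce a fourfold change, and flat cell-free wells dismiss that, provided they receive gramicidin too. Returning toward the unquenched level is also just what release predicts.

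Within minutes, gramicidin channels let potassium and sodium cross faster than our cell can compensate. Its potential collapses, dye leaves, and fluorescence stays high. We are watching this directly, with no wash or transfer during which it could recover.

We can conclude that 1 μM of your gramicidin rapidly and persistently depolarizes B. subtilis under these conditions, probably almost completely within the dye's responsive range. We cannot convert the fourfold rise into millivolts without calibration, and this measurement alone does not establish killing or distinguish ion channels from larger membrane lesions.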